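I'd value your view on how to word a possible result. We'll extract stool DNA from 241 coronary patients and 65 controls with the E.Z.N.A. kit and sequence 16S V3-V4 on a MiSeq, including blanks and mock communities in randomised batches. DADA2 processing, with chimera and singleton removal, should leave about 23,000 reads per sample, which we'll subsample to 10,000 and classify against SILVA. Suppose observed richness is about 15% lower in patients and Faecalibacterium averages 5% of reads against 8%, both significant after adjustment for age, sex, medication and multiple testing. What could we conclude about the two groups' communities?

Your readout is each sequence's share of the amplified 16S pool, so observed richness counts the variants common enough to appear in 10,000 reads. Subsampling will lose some rare ones, but a variant at 0.05% still yields about five reads, and both groups face the same threshold. If their communities were alike, subsampling would give them similar richness, with no systematic 15% gap. The missing variants could be rarer in patients without being absent, but that is still a community difference.

Faecalibacterium's share could also fall because other organisms expanded. With its numbers unchanged, going from 8% to 5% would need roughly 60% more total 16S copies. Stool loads can vary that much, so this limits claims about cells per gram, while leaving the compositional finding intact.

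You can conclude that the communities differ. I'd write: "Coronary patients had about 15% lower observed richness at 10,000 reads per sample and a lower relative abundance of Faecalibacterium (5% versus 8%) than controls, with both differences significant after adjustment for age, sex, medication and multiple testing." That states the association without implying that it causes the disease.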